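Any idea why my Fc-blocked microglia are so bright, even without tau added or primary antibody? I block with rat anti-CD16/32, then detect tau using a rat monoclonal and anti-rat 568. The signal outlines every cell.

Your anti-rat 568 is almost certainly detecting the rat anti-CD16/32, which coats the Fc receptors and so outlines every cell. To confirm, compare secondary alone with and without Fc block. The outline should disappear without it.

The simplest fix for fixed cells is to drop the Fc block and use 5 to 10% normal serum from the secondary's host for 30 to 60 minutes, ideally with a F(ab')2 secondary cross-adsorbed against mouse.

If Fc blockade is part of the experiment, use a directly conjugated tau antibody, or rabbit anti-tau with a secondary cross-adsorbed against rat. Extra washing won't solve it, and tau measurements from the existing 568 images will need repeating.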